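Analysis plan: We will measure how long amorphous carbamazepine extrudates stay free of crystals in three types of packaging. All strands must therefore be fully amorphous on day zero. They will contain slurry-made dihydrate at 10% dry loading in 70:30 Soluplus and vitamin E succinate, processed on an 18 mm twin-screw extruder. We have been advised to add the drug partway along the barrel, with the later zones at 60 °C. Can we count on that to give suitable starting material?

Yes, with intensive kneading, this formulation turns amorphous in about a minute. Feeding everything together, in practical experience, forfeits the dihydrate's advantage, and leftover crystals would confound the packaging comparison. We will melt the matrix at 140 °C and set the drug port and everything beyond it to 60 °C, allowing for roughly sevenfold torque. A second feeder will deliver dihydrate just before a 90° kneading element, at 200 rpm and 6 g/min overall. After measuring residual water, we will package the strands that show no crystals under polarized light.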